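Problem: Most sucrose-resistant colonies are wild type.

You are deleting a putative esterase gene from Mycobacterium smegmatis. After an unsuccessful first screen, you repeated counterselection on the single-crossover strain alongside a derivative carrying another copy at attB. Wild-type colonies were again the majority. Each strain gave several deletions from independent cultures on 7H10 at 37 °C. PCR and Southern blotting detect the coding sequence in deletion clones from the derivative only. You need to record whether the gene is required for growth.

Record the gene as dispensable on 7H10 at 37 °C, and proceed with the deletions from the original single-crossover strain.

Extra work is needed when deletions appear exclusively in a merodiploid. In that case, a viable null might have been lost to competition or sucrose counterselection, so you would try exchanging the integrated copy for an empty vector before claiming essentiality. Here, the strain with no added copy also gave deletions, and those clones have no intact gene. You have already seen the null grow, so a vector exchange would only rebuild a mutant you own. Ready recovery from independent cultures also argues against a rare suppressor.

An excess of wild-type colonies is common. The second crossover can either restore the original allele or leave the deletion, and the two outcomes need not be equally frequent.

Streak independent deletion clones to single colonies, check that the delivery vector's marker is gone, and freeze stocks. Then compare their growth with that of the wild type and complement any phenotype.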